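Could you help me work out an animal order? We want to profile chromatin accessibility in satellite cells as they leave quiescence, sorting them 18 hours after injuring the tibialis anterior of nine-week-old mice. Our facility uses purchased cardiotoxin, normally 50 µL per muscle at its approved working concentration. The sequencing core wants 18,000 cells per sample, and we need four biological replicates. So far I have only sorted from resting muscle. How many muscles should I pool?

Change the injection to 10 µL before you calculate anything. Cardiotoxin, like barium chloride, removes satellite cells along with fibres, and a larger volume both kills more and postpones division. Pooling extra muscles injured with 50 µL would fill your tube, but with a small, delayed remnant of the population. Your facility's routine works for regeneration because these differences fade later.

1. Keep the approved concentration, and deliver 10 µL lengthwise with a microsyringe, providing anaesthesia and analgesia.
2. Count sorted cells per muscle at 18 hours and in uninjured animals. Be prepared to lose half or more even now.
3. Verify the loss by Pax7 staining, and inspect sections from end to end. Undamaged regions would contribute quiescent chromatin, so adjust the needle track if you find them.
4. Divide the cells required by a cautious pilot yield. A provisional 1,800 per muscle means ten muscles per sample, or forty altogether.

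That yield is borrowed from limited experience with barium chloride, and the best volume is unsettled. Substitute your own counts before placing the full order.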